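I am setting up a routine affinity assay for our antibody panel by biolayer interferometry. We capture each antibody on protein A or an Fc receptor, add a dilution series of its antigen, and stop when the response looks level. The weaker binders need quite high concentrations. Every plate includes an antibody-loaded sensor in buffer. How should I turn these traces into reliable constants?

The standard treatment is to subtract the buffer sensor and fit, but this assumes that occupied and unoccupied antibodies detach equally fast. Some detach faster with antigen bound. Because the loading signal often dwarfs the binding signal, a slight extra loss can flatten a curve early, even beside a motionless reference. Your stopping rule would hide the subsequent fall.

Qualify every antibody–antigen pair first, including those of the same isotype. Expose matched loads to the top antigen concentration, an irrelevant protein, and buffer, and expose an irrelevant antibody to the antigen. Above all, keep recording after the response levels. Allow up to two hours on protein A. Five to ten minutes can suffice on Fc receptors, although evidence there is sparse.

Compare raw slopes. An antigen-specific decline steeper than the reference indicates induced release, whether or not the traces cross. Move those pairs to covalent coupling on amine-reactive sensors. The others can keep normal subtraction, with long runs accepted once covalent measurements agree in shape and constants.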